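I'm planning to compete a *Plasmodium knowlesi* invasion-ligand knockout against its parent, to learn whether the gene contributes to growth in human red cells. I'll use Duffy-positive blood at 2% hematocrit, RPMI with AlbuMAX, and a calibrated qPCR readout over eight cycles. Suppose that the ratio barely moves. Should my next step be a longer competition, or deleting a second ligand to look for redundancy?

Both follow-ups would keep the surroundings that produced the null result. A competition tells you how much a gene matters under the conditions provided, and a defect that is slight there may be substantial elsewhere. Extending the run only measures the slight version more precisely.

The unvaried condition I would examine is your supplement. In *P. falciparum*, parasites lacking the ligand EBA-140 almost keep up with their parent in AlbuMAX, yet are rapidly displaced in human serum. That rests on little evidence and has no established explanation, so I can't promise the same effect, or even the same direction, in *P. knowlesi*. Still, you could spend months pursuing redundancy when the single deletion already has a measurable cost.

I would next compete the existing lines in both supplements at once, or better, build that into the first run. Give half of your base 0.5% AlbuMAX II and half 10% non-immune human serum compatible with your cells, and confirm that the parent grows well in each. Acclimatize the lines separately for two cycles per medium, then combine synchronized rings equally in replicate wells with the same donor's blood. Sample every cycle, remembering that yours is much shorter than falciparum's 48 hours. Compare the slopes of the knockout's log odds against cycle number. If the supplement matters, they should differ, and the difference should recur with a fresh serum pool and an independent clone.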